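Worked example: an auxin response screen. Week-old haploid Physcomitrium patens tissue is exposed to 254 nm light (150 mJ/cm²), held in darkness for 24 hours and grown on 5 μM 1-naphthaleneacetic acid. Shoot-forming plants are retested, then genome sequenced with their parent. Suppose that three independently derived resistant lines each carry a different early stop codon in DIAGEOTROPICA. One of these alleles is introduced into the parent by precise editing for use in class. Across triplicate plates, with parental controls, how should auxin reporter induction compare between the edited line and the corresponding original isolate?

An auxin reporter reads the end of a chain: auxin promotes Aux/IAA degradation, ARFs activate the promoter, and reporter protein accumulates. Losing the DIAGEOTROPICA cyclophilin dampens that transcriptional response. Because the moss is haploid, both lines express the same stop allele with no intact copy to cover for it.

The main alternative is that ultraviolet damage elsewhere causes the resistance and the stop codon is a passenger. In that case, your edited line would induce like the parent while the isolate stayed weak. That would be a serious possibility with one isolate, but you have three independent lines with different early stops in the same gene. Even if each carried a few dozen disabling mutations among roughly 30,000 genes, all three would be very unlikely to share a disrupted gene by chance, let alone one already tied to auxin response. A second mutation could modify the phenotype, but it would need to hit one of relatively few relevant genes, or the reporter itself, and nothing here suggests that.

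The signal also depends on the tissue being measured. Resistant plants keep making green shoots on auxin while the parent shifts towards caulonemata and rhizoids, which changes cell composition and background fluorescence. This could distort the comparison with the parent after long treatment, but it should affect both mutants alike. Comparing similar tissue against each line's own mock treatment handles it.

You should expect the edited line and the original isolate to show about the same reporter induction, with both clearly below the parent. Some response will probably remain, since the core auxin signalling machinery is still present. That match would show your class that the single allele is sufficient to reproduce the defect.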